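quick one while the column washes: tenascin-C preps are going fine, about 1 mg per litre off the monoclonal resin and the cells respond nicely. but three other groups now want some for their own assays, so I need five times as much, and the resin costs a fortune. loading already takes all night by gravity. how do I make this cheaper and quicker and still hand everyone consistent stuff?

I'd keep the monoclonal resin, concentrate the medium before it goes on, and reuse the column over several short cycles. That cuts loading time without buying five times the resin, and you keep the purification that you know gives active protein.

1. Check how much capacity you already have by blotting successive flow-through fractions. With such dilute medium, you may be nowhere near saturation.

2. Collect six or seven times your usual volume to cover losses, using the same cell bank, medium and harvest day. Clarify and freeze it as you go.

3. Concentrate 10 to 20 times with a borrowed 100 kDa tangential flow cassette. Without one, precipitate with ammonium sulphate at about 40 to 50% saturation, redissolve gently and dialyse. If serum makes the concentrate too thick, capture on Q Sepharose and elute with salt instead. Try one litre first and compare recovery and activity with your current prep.

4. Filter, then load with a peristaltic pump, allowing five to ten minutes of contact time because tenascin diffuses slowly. A gelatin Sepharose precolumn removes fibronectin, which can change cell responses, and protects the expensive resin.

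5. Elute as usual and re-equilibrate immediately. Antibody columns often last ten or more cycles, so track the yield and buy more resin only if it falls or the cycling becomes tedious.

6. Pool the good runs into one lot, dialyse and freeze single-use aliquots in low-binding tubes at minus 80 °C. Check the pool with a reducing gel, a fibronectin blot, an endotoxin test and a dose response in your cell assay. Send everyone those results, and keep reference aliquots for comparing the next lot.

If demand becomes permanent, a His-tagged construct in suspension HEK293 cells would be cheaper per milligram, though the splice form and glycosylation may differ, so it would need revalidating. Before growing anything, ask each group for six months' requirements and any buffer or endotoxin limits, so nobody has to switch lots halfway through a study.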